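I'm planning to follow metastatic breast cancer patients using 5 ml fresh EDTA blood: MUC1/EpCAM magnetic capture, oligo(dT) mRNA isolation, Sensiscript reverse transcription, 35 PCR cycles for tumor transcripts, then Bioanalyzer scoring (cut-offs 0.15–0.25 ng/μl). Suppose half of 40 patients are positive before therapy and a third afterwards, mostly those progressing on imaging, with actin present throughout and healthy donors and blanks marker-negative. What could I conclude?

The obvious reading is that tumor transcripts remaining after therapy go with progression. Could the negatives just be a few cells lost during capture? Some could, and actin wouldn't tell us, since leukocytes supply it too. But 35 cycles can detect abundant transcripts from very few cells, and every sample is processed alike. To create your pattern, losses would have to favor responders for some reason other than their having fewer cells. Random misses would tend to blur the association. So the reading holds: detectable tumor transcripts after therapy track progression, with negative meaning below detection. The fall from 20 to about 13 positives fits a treatment response, though its significance depends on the paired results.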